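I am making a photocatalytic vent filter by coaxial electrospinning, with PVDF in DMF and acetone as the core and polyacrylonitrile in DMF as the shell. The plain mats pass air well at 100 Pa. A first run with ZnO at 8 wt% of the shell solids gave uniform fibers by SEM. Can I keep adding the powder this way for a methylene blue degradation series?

Your PVDF core solidifies as its solvent evaporates, so it has no curing step for particles to disturb. Shell-borne ZnO threatens airflow when it surrounds uncured silicone, whose fibers can merge into a film once a sacrificial shell is washed off. Both of your polymers set by drying, and your shell stays in place. Keep dispersing the ZnO in the shell solution. Spin your loading series with particle-free controls, measure airflow as usual, and compare dye loss under identical illumination after allowing adsorption to settle in the dark.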